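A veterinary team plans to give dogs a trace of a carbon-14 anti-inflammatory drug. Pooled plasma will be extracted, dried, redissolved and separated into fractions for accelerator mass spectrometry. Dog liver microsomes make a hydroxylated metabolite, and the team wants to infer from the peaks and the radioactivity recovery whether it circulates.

A peak reflects circulating amount multiplied by the fraction arriving intact. Recovery is label out divided by label in, so 90% leaves room for an entire metabolite. An unstable one can circulate yet give no peak, probably through workup loss.

To isolate that loss, split microsome-spiked plasma between one cold precipitation without drying and the full procedure. Measure R, metabolite divided by parent, in replicate on one LC-MS. Relative survival is R(full)/R(short), and values below one show loss. Before interpreting a blank, try LC-MS of freshly thawed dog aliquots, using the short preparation if it preserves the metabolite.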